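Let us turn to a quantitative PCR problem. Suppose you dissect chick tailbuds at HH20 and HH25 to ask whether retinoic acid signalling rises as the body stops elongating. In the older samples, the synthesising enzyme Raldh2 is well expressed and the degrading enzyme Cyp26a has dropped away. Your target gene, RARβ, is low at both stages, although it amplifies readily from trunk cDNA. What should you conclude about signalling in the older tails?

You cannot yet conclude anything, because RARβ underreports retinoic acid activity in the late chick tailbud. A PCR machine counts the same transcripts that a stain detects, so it inherits the same blind spot. And your trunk sample? It shows that the primers work. It cannot tell you whether tail cells answer the signal by transcribing that gene.

Go back to your cDNA and measure Crabp2, using primers that exclude Crabp1. Its response elements are direct repeats spaced by one or two bases, whereas the RARβ spacing is five. Different receptor combinations may read them, though that remains unproven.

Then test your readout in the tail itself. Culture matched HH19-22 tailbuds for 24 hours with vehicle, with RAR and RXR antagonists at 5 µM, or with the synthesis inhibitor disulfiram at 1-10 µM. Normalise to stable reference genes and look for Crabp2 to fall. That fall ties normal expression to the tissue's own retinoic acid. The supporting evidence comes from qualitative staining, so do this check before you interpret any fold change between stages.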